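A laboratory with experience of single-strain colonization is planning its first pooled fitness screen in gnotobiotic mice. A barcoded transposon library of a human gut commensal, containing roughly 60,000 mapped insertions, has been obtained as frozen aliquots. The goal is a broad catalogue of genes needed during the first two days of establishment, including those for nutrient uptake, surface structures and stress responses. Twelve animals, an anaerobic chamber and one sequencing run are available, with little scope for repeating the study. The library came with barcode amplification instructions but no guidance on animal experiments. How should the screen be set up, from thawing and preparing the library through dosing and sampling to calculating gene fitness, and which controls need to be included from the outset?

I would gavage separately housed germ-free mice with one briefly recovered culture and compare their day one and day two barcodes with the actual inoculum. The main risk is a colonization bottleneck, which makes random loss look like selection. Use two mice as a pilot and ten for the screen. To estimate the bottleneck without sequencing, spike the pilot dose with a neutral, distinguishably marked strain at about 1 in 10,000 and plate feces for it. Loss or erratic recovery argues for a larger dose or bicarbonate pretreatment.

Thaw a whole aliquot anaerobically, transferring at least 10^8 viable cells into 50 to 100 mL of prereduced rich medium. Grow for three to five doublings to mid-log phase, since longer growth skews the pool. A stationary-phase dose may also hide the defects of envelope mutants that are abnormal only while growing, so report the inoculum's growth phase with your results. Resuspend in reduced PBS with cysteine, transport in sealed vials, and give 10^8 to 10^9 CFU in 200 µL. Plate the dose and freeze four input pellets, because every comparison depends on them.

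Confirm germ-free status beforehand. Passage three cultures from the same inoculum in parallel to distinguish gut requirements from general growth defects, keeping samples across a range of generations. Include extraction blanks, PCR blanks and a few duplicate amplifications.

Collect feces at about 12, 24 and 48 hours, then cecal contents, plating some and freezing the rest. Use bead beating for extraction, and amplify about 200 ng of bacterial DNA per reaction so that PCR does not create a second bottleneck. Aim for five million reads per sample, and check all amplicons before committing the run.

Calculate each barcode's log2 output to input ratio, keeping insertions within the central 80 percent of genes and with roughly 30 or more input reads. Take a weighted average per gene, center on neutral insertions, and correct for chromosomal position. Treat mice as replicates, control the false discovery rate, and require agreement between independent insertions. If neutral barcodes drop out widely, sum counts by gene and report only strong, consistent effects.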